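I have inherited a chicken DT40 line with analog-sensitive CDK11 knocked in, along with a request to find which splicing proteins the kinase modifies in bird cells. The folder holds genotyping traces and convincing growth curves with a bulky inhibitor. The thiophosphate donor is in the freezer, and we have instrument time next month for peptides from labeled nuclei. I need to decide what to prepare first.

I should start by putting an expression construct for tagged analog-sensitive CDK11 into this line. Going straight to harvest is tempting, but those curves only tell me that blocking the enzyme matters. Its native amount might deposit too little label for me to find even SF3B1, a known target in human cells.

I will need an immunoblot showing more kinase, and a tag pulldown showing bound cyclin L. Unpartnered protein would do me little good.

Could the sites simply be phosphorylated already? Possibly, but clearing them with inhibitor beforehand is untested, so extra enzyme comes first.

I cannot assume that this helps every kinase. I will label small batches, alkylate with p-nitrobenzyl mesylate and blot for thiophosphate ester. My four lanes will be boosted nuclei, inherited nuclei and wild-type nuclei with analog, plus boosted nuclei with plain ATP. Should the inherited line give strong specific signal and known targets, I can drop the construct.

Then I will scale to duplicates of about 1 mg nuclear protein, keeping shared sites absent from controls. Overexpression can mislead, so my best hits must also be tested by inhibition in the inherited line.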